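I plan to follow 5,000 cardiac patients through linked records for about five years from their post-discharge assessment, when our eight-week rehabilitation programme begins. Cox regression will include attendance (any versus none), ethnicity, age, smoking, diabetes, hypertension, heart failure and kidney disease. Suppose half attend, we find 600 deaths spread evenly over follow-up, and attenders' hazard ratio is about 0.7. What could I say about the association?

With 600 deaths and equal groups, a hazard ratio of 0.7 corresponds to roughly 250 deaths among attenders and 350 among non-attenders. The standard error of the log hazard ratio is then about 0.08, giving a 95% interval of roughly 0.60 to 0.82, perhaps slightly wider after adjustment.

One concern is immortal time. Patients must survive until their first session to count as attenders, so anyone dying earlier is automatically a non-attender. Here, however, the programme begins when follow-up does and occupies only eight of about 260 weeks. With deaths spread evenly, about 18 fall in that window. Even if all 18 were assigned to non-attenders, removing them would move the ratio only to about 0.74. Erasing the association would take around 100 misallocated deaths. Since one session is enough to qualify, the actual bias is probably smaller still, and time-updated attendance or an eight-week landmark analysis should give much the same result.

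The other concern is who attends. Frailty, cardiac severity, deprivation and adherence to medication can affect both attendance and survival, and the listed covariates capture them only partly. To explain the whole result, an unmeasured factor would need, for example, to double mortality and be present in about 70% of non-attenders versus 20% of attenders after adjustment. That is a large imbalance for one factor, although several smaller ones could together explain a substantial share. This limits a causal claim without invalidating the association as described.

It would be fair to report that attending any rehabilitation was associated with an approximately 30% lower hazard of death over about five years, adjusted for the listed characteristics (hazard ratio 0.7, 95% interval roughly 0.6 to 0.8). The association is too large to be explained by the short enrolment window and is compatible with benefit, although it does not establish how much of the difference rehabilitation caused.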